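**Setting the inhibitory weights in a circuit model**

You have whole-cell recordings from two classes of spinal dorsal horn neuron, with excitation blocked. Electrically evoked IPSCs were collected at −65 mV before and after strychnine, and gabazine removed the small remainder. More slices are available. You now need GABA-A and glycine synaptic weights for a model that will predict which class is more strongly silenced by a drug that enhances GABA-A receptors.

**Likely trouble.** Dividing both currents by the driving force from the calculated ECl can give badly wrong weights. Even in one dialysed cell, the components can reverse 10–15 mV apart and up to about 30 mV negative to ECl. Since I = g × (V − E), a GABA response reversing near −65 mV almost disappears from your recordings. Its weight could be severalfold too low, by a different factor in each class, and the model could pick the wrong class.

**Remedy.** Measure both current-voltage relations in every cell.

1. Use a caesium internal with QX-314. Apply 800 ms steps from −105 to +15 mV in randomized 10 mV increments, stimulating at 600 ms. Collect four repeats, with trials 10 seconds apart.
2. Repeat in strychnine, then add gabazine to confirm complete block.
3. Subtract a cubic fitted to the surrounding baseline, excluding about 100 ms of response.
4. Average over a fixed window, such as 4–20 ms after stimulus onset.
5. Calculate V = command − junction potential − total current × uncompensated series resistance.
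6. Fit splines. The strychnine curve represents GABA-A, and control minus strychnine at matched corrected voltages represents glycine.
7. Read each reversal from its zero crossing and each conductance from its slope at −60 mV.

Give each model component its own conductance and reversal, scaling it to match the data over the same window. Record the stimulus too, since longer stimuli favour GABA. Somatic slopes may still undercount distal synapses.

**Verification.** Current ratios at +10 to +40 mV should roughly match the conductance ratios. Reports of separated reversals are mixed, so inspect your own zero crossings. If they coincide, your original ratios stand. Until then, treat those ratios as describing only currents at −65 mV.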